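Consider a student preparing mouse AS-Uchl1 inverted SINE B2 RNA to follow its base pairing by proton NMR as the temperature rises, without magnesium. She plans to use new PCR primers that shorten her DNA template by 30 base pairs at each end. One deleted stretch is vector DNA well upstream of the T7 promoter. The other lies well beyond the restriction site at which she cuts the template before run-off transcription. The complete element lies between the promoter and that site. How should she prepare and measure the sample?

An imino proton spectrum reports the base pairs formed by the RNA in the tube. Imino protons protected by pairing exchange slowly enough with water to give peaks, so a change in pairing changes the pattern.

This matters when an RNA fragment must stand in for a longer molecule. In magnesium-free AS-Uchl1 inverted SINE B2 RNA, deleting 30 nucleotides at both ends upsets the core's native pairing, and a deeper 3′ deletion brings it back. Shortened versions are therefore compared with the full-length spectrum before use.

The student's deletions, however, remove only DNA that is never transcribed. The polymerase starts at the same position and runs off the same cut end. Her RNA is the intact element, exactly as it would be from the longer template, and the ordinary procedure applies.

1. Amplify the template, digest it at the run-off site and clean up the DNA.

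2. Transcribe with T7 RNA polymerase and purify the full-length product by the laboratory's usual method.

3. Exchange the RNA into 20 mM MES, pH 6.0, with 50 mM NaCl and 8% D2O. Buffer choice has a real effect on the result: this RNA's core gives fewer signals in near-neutral phosphate, and its noncanonical pairs give none in alkaline Tris-borate.

4. Record a 1D imino spectrum at 298 K. If assignments are needed, add a 2D imino NOESY, whose cross-peaks link adjacent pairs.

5. Raise the temperature in steps, allowing the sample to equilibrate before each spectrum.

6. Follow each resolved peak through the series. Fading indicates faster exchange with water, which accompanies warming and more frequent opening of the pair.

The primer change calls for no series of trial fragments and no comparison between transcripts from the two templates. She should order the new primers and run the temperature series as planned.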